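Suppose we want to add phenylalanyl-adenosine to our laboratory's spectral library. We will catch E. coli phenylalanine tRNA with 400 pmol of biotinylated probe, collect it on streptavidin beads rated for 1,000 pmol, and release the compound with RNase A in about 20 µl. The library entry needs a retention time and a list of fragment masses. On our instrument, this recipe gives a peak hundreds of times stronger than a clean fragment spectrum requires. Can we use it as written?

Yes, we can. You may remember that in small on-bead digests of this tRNA, with the one bead product for which it is established, doubling beads that already cover the probe sacrifices about 60% of the signal. That matters when a peak is faint or when we compare amounts between tubes. But look at what goes into our entry. Retention time and fragment masses don't depend on how much compound we recover, and we have signal to spare. So keep the beads as they are, run the digest, and record the spectrum.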